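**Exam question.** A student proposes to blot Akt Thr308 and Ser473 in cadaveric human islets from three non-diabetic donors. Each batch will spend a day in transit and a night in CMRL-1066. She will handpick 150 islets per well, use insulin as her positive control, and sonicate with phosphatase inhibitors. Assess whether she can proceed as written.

**Answer.** The control assumes that tissue emerges from extraction and travel unchanged. Cells, though, respond to what is done to them, and that response can be mistaken for their character. Cotton seedlings, for example, turn on wound genes when inoculated with the bacteria used to study their gene regulation.

Here the provocation may be isolation, transit or culture. The known risk in islets is a low reading, which she might attribute to a failed blot. Even non-diabetic preparations can resist insulin and IGF-1, partly because continuing mTOR/S6K1 activity uncouples their receptors from Akt.

This is not found in every laboratory, so she should first test her own batches. Alongside insulin, she needs vehicle, 100 ng/mL IGF-1, MSDC-0160 to damp mTOR, and IGF-1 plus MSDC-0160, for 90 minutes at 37°C. She should pilot 10, 20 and 50 µM, looking for lower phospho-S6 and higher phosphorylation at both Akt sites. Unless ligand alone proves reliable, the lowest effective combination should become her positive control.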